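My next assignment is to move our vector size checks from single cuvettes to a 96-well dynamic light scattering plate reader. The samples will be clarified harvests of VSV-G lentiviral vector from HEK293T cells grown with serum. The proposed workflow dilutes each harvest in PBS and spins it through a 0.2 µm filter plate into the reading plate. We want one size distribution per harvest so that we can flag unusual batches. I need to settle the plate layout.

The filter plate cannot come first. This vector clusters when serum protein is scarce relative to virus, and reading it in wells changes nothing about that. Filtering PBS dilutions would erase the 400-500 nm peak, remove about half the p24 and make every batch look deceptively uniform.

I will give each harvest two tenfold dilutions in prefiltered, calcium-free PBS. One gets no added serum, and the other gets fetal bovine serum to 10% v/v, which disperses the clusters. Each needs matching blank wells. I will read everything unfiltered, then send duplicate portions through the filter plate and read those, with automatic attenuation off and the measurement position fixed.

Plates take time, so I will load small groups, keep the pH below 7.4, and match serum, calcium and standing time across batches.

The unfiltered wells without added serum will supply the reported distribution. Wherever serum removes the large peak and the signal above the blank survives filtration, I will log clustered vector. Only peaks that resist serum will be flagged for further dilution at 10% serum.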